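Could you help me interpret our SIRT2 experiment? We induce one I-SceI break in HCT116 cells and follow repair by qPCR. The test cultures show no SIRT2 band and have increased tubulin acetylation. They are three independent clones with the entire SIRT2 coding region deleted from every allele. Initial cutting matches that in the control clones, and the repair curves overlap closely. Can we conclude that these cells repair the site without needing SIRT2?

Yes, provided the comparison is reasonably precise. Unchanged repair can mislead after a knockdown, when leftover protein may still collect at the break. Your clones have no SIRT2 coding sequence, so there is no residual pool to recruit, and the ordinary analysis applies.

Calculate the fraction of initially cut sites repaired at each time. Treat clones as biological replicates, and report the difference between genotypes with its confidence interval. If that interval excludes a meaningful defect, state that SIRT2 is dispensable for repair of this site in these cells.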